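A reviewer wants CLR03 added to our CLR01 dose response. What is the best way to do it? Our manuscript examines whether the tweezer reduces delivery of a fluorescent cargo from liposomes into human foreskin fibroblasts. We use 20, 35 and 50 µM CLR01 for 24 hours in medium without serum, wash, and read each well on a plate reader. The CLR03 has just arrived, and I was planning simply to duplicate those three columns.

Duplicating the columns would put every control well in a range where CLR03 may be toxic. Removing the side arms takes away binding, but it does not make the molecule harmless. With your cells and medium, expect CLR01 viability to stay level through 50 µM, while CLR03 viability may decline past 16.7 µM.

Fewer cells hold less cargo. Your CLR01-to-CLR03 ratio would be roughly r/v, where r is the fraction of signal left by CLR01 and v is the fraction of cells left by CLR03. If both happened to be three quarters, a real effect would vanish from the comparison.

1. Begin with a viability plate, which matters most. Try each compound at 5, 15, 20, 25, 35 and 50 µM with the manuscript's density, medium and timing. Pair MTT with a nuclear stain, because metabolism can change independently of cell number.
2. Assign each compound a maximum dose using a rule fixed in advance, such as at least 90% of vehicle viability. Until you have that information, go no higher than 16.7 µM CLR03.
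3. Extend the delivery experiment downward so that both compounds appear at the same tolerated concentrations, probably 5 and 15 µM. These pairs answer the reviewer.
4. Retain your original CLR01 doses, with vehicle as their reference and viability measured in parallel. Do not present 15 µM CLR03 as their matched control. If only the unpaired doses work, state that cavity dependence has not been tested at effective concentrations.
5. Verify that CLR03 wells look like vehicle wells in fluorescence and cell count. Reduce the dose if both are down, since normalizing per cell cannot undo the effects of stress on uptake.

The suggested limit comes from scant evidence in a single cell type, and the mechanism is unknown. Recheck it whenever the batch or culture conditions change. Should your CLR03 prove harmless all the way to 50 µM, you can duplicate all three columns after all.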